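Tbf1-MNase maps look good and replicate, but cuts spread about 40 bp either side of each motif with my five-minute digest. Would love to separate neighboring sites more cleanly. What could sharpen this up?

Shorten the digest first. Five minutes is long for an abundant factor like Tbf1, and once the nearest DNA is cut, MNase keeps nibbling and cutting farther out. Try 10, 20, 30 and 60 seconds alongside a no-calcium sample, pipetting into tubes preloaded with stop buffer. If that is too fast to reproduce, digest on ice and repeat the time course. Choose the earliest point with clear enrichment, even if the gel looks barely cut.

You may also gain a lot from your existing reads. Plot only fragment ends at single-base resolution, separated by strand and oriented by motif, without read extension or smoothing. Compare fragments under about 100 bp with the rest, and if they are sharper, use a higher bead ratio next time to retain them. The average profile at isolated motifs gives you a template to fit to neighboring pairs.

If the spread is just as wide at the earliest time, tether reach is probably the limit. Try MNase at the C terminus, nearer the Myb domain, if it isn't there already, and check growth because Tbf1 is essential. Shortening the linker may change little if a flexible tail sets the reach, and it can abolish cutting, probably by keeping MNase away from the DNA. Test a short linker only alongside a long one of about 33 residues, counting any 3xFLAG.

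Sites within roughly 20 to 30 bp may still merge, since bound proteins shield the DNA between them. For those, use ChIP-exo or mutate one motif at a time.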